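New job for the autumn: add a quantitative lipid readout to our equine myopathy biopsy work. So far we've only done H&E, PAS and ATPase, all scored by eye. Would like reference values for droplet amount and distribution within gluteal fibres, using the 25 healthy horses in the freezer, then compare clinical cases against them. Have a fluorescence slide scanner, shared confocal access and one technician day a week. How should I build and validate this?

I'd build the assay around BODIPY 493/503 with laminin and myosin labelling, using the confocal for droplet measurements and the scanner for fibre type and size. Make lipid area fraction per fibre type your main readout, with droplet size and the outer 2 µm versus core as secondary measures.

Spend the first month optimising on three horses, after checking the archive for ice damage and consistent biopsy depth, which strongly affects gluteal fibre composition. Fix 10 µm sections immediately in 4% formaldehyde for 15 minutes, stain at 1 µg/mL for 30 minutes, and image within a day at 63×. Type fibres on an adjacent unfixed section, checking the antibodies against your ATPase. Sample about 50 fibres per type, segmenting with Cellpose and CellProfiler.

Next, run five horses on three separate days, aiming for variation below about 15%, and check segmentation by hand. Include a known lipid storage case and a solvent-extracted negative. If scanner area fractions agree with confocal across that range, use the scanner routinely.

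Then lock the method and run all 25, with a control block in every batch. Allow roughly 15 technician days overall. Twenty-five horses support only a provisional reference range, so show individual values, record breed, age, training and diet, and score cases blind. Keep Oil Red O alongside for a quick diagnostic look, but take amounts and distribution from BODIPY. Oil Red O fluorescence can miss droplets and shift signal towards the fibre edge in human muscle, and may do so in horses, so check any apparent peripheral accumulation on the BODIPY section.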